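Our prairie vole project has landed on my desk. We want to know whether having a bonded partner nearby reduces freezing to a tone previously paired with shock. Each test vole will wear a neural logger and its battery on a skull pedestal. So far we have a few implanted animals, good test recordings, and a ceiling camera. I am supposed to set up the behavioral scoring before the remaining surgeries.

Before choosing software, I need to know whether freezing will be recognizable at all. Mice can prop head equipment against the floor or wall, and a vole might too. A relaxed animal parked that way beside its partner would look frozen, hiding the very effect we want. Reviewing posture myself would not help, since frightened and resting animals could adopt the same pose.

The evidence in mice is anecdotal and gives me no weight limit for voles. I will weigh the logger, battery, connector, and cement together, and choose the lightest, lowest, best-centered arrangement. Then I will film habituated, unconditioned voles from the side for the whole session length, with the logger on and off, comparing locomotion, stillness, and propping.

If the logger produces propping or more stillness than daily fluctuation explains, I will reduce or support the load and retest. Calibration waits until posture is normal. I will report occasional doubtful bouts separately and analyze them both ways. If they remain frequent, freezing must come from separate voles tested identically without loggers.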